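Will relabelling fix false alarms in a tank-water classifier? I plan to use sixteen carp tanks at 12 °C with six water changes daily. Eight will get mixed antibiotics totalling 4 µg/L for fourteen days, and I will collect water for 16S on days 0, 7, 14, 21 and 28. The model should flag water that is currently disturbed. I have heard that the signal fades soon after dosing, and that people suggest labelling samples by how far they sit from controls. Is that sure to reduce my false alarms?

No, though it is the first scheme to try. The fading itself is real. Treatment explains about 40% of water community variation after two weeks in such tanks, and about a third as much a week later, when treated water is hard to distinguish from controls. At your dose, the shift can also take until day 14 to become clear. Calling days 7, 21 and 28 positive can thus give the model positives that resemble negatives. Whether this costs you false alarms, and whether relabelling removes them, is something your held-out tanks must decide.

1. Reserve four treated and four control tanks for testing. Set every labelling rule using the other eight.

2. Bring samples to equal read depth and calculate Bray–Curtis dissimilarities. Within each date, including baseline, compare treated-to-control distances with control-to-control distances.

3. Run PERMANOVA for each date, permuting whole tanks. With eight independent samples, R² averages 1/7 by chance, so a value near 0.14 is unremarkable.

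4. Identify taxa depleted on day 14 and follow them against same-day controls. Some, such as Sphaerotilus, can remain low two weeks into washout.

5. Use confirmed day-14 samples as positives and untreated water as negatives, and mark day 7 as uncertain. Call washout water "recovering" if excess divergence or depleted taxa remain, and otherwise "no detectable disturbance" if it lies within the control range. Keep dosing history in a separate column, and decide beforehand how the recovering class enters training.

6. Train one model on these labels and another on dosing history. On the reserved tanks, set both to the same day-14 sensitivity and count their false alarms in untreated water.

Start with the confirmed day-14 positives, hold back early and washout samples until they are checked, and keep the new scheme if it does better in that comparison.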